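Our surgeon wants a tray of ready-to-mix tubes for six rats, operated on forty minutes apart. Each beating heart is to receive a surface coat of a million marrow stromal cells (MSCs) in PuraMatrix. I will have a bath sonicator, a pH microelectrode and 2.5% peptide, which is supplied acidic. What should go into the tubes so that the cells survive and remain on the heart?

Best answer: Preparing ahead invites you to finish every adjustment at the bench, including any that makes the carrier solidify. When a coating solidifies too soon, making it pipettable again probably won't restore its capacity to form one connected layer.

In your case, the risky adjustment is pH. Correcting it to 7 with NaOH gives dense clumps and extra MSC death. Breaking up the clumps with a probe sonicator would remove the survival problem, but leave a material that passes a tilt test and then comes off the heart within the hour. All six rats could lose their treatment unnoticed.

Put no base in any tube. Sonicate only the original stock, to reduce its viscosity, and prepare pairs. One tube holds 26 µL of stock made up to 40 µL with concentrated sucrose, giving about 10% sucrose, which doesn't trigger gelling. The other holds freshly suspended cells in 40 µL Hanks' balanced salt solution.

The mixture will be 0.8% peptide at pH 4–5. These cells tolerate that for an hour, and it stays pipettable for at least twenty minutes, so combine each pair only when that rat's heart is exposed, then spread it dropwise.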